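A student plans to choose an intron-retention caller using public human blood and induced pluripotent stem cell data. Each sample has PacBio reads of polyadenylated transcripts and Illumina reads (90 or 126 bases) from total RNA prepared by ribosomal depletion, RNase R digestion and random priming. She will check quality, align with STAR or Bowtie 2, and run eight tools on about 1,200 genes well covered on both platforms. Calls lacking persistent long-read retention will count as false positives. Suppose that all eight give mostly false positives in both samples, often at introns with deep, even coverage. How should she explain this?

She should explain it first as a mismatch between the RNA populations sequenced. Many of the apparent false positives probably reflect real intron-containing circles and lariats, so this comparison cannot show that the tools are poor at detecting retention in ordinary libraries.

Could circular RNA really be abundant enough to account for so many calls? In untreated RNA it is usually a minor component, but these libraries were digested with RNase R. This exonuclease degrades most linear RNA while sparing circles and the loops of excised intron lariats. Random priming then copies the survivors efficiently. The PacBio libraries select polyadenylated transcripts, so they exclude the very molecules that the Illumina preparation enriches.

A surviving lariat or intron-containing circle can give deep, even intronic coverage, just as observed. Meanwhile, loss of spliced linear mRNA inflates the intronic signal relative to the exonic signal. All eight tools receive this distorted input in both samples, which explains their shared failure. Choosing well-covered genes does not help, since coverage does not establish that the same molecules were read. Residual unspliced nascent RNA may contribute too, and the share from each source cannot be determined from coverage alone.

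She can investigate with a chimeric-aware alignment. Back-splice junctions spanning the called introns would support circular RNAs. Reads joining a branch point to the 5′ splice site, with coverage falling before the 3′ splice site and few reads crossing the exon–intron boundaries, would support lariats. Filtering these out would still not restore the linear RNA that was digested.

To choose a caller, she needs poly(A)-selected short reads prepared without RNase R, ideally from the same RNA as the long reads. A ranking from the present data could simply reward whichever tool best ignores circles and lariats.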